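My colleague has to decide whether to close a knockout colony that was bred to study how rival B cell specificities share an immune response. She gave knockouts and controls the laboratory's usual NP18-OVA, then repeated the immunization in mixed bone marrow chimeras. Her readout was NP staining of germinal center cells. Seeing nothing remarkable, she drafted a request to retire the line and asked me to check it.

I would keep the breeders for now. Both experiments used an antigen so heavily haptenated that NP-specific cells face almost no opposition from OVA-specific cells. If deletion helps the leading specificity, there is little left for it to win. The chimeras share that weakness. They also ask whether mutant cells beat wild-type cells, which does not settle the balance between specificities.

Before deciding, she should do the following.

1. Find two lighter batches that support both responses in wild-type mice. Roughly NP3-OVA should put OVA ahead, and roughly NP9-OVA should put NP ahead.
2. Give each to separate knockout and control groups, using 100 µg intraperitoneally, mixed 1:1 with alum.
3. Measure NP and OVA tetramer binding among live B220+ Fas+ GL7+ splenocytes eight days later.
4. Compare genotypes using each mouse's OVA/NP ratio for the lighter batch and NP/OVA ratio for the heavier.

If both ratios rise, the colony deserves follow-up with B cell-specific deletion. If neither moves, retirement is better justified, although this assay has only one gene behind it and says nothing about later selection.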